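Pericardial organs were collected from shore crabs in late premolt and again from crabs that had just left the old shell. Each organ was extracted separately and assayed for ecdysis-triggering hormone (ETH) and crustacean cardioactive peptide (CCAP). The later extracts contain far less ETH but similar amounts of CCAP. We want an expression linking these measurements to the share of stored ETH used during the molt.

Most people would first calculate 1 − after/before. But measured content equals true content S times the recovered fraction r, so

apparent depletion = 1 − (S_after/S_before) × (r_after/r_before).

ETH is concentrated on the anterior and posterior bars, which are easily lost around molting. With stores unchanged, a recovery ratio of 0.05 gives 95% apparent depletion. CCAP occurs throughout the organ, so its r differs and cannot cancel ETH's. Only a reference sharing ETH's location could. Therefore, verify both bars before extraction and compare only complete organs. Without that check, give no percentage.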